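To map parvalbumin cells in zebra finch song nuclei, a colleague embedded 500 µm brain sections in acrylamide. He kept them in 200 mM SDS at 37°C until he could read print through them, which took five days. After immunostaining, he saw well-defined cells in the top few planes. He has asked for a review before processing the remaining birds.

Set the clearing time from parvalbumin staining depth before committing more tissue. In mouse sections prepared this way, one to two days gives the best labeling, and a third already reduces its reach, probably by harming epitopes. Neither legible print nor attractive surface cells rules that out. Experience across laboratories is inconsistent, and finch tissue may differ, so he should test the timing directly.

He should assign comparable sections from three birds to one, two and three days of SDS, adding his current schedule for reference. After an 18–24 hour stain, he should collect complete stacks without changing microscope settings. For each plane, he should mask the cells and take mean intensity within the mask minus that beyond it, then locate where this value falls to half its peak.

He should favor the deepest labeling that stays bright, because lost epitopes can let antibody travel farther while staining weakly. Stained area is unsuitable here because these cells are unevenly distributed. Finally, he should verify central labeling after a full-length incubation.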